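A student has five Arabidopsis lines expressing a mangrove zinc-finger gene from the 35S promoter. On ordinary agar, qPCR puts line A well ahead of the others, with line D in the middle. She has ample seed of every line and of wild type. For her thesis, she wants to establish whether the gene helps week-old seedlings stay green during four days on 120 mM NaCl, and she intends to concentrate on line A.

A transcript that is abundant on ordinary agar can become scarce under stress, even when 35S drives it, because promoter activity and RNA stability can both change.

**1. What should she measure before committing to line A?**

She should measure transgene RNA in every line and wild type, with and without 120 mM NaCl, during the four-day exposure. Each condition needs at least three independent pools. How often transcripts fall is unknown, so she must check her own.

**2. How could line D turn out to be the better choice?**

It might have more transcript on salt. Using salt-stable references, she calculates ΔCt = Ct(transgene) − mean Ct(references) and favors lines with the lowest values on salt. She also reports retention = 2^−(ΔCt salt − ΔCt control). A three-cycle rise would mean about an eighth remains.

**3. What if every line loses expression and bleaches like wild type?**

Provided the losses exceed replicate variation, they point to the construct. The tolerance result is inconclusive, because too little transcript may have remained to protect the seedlings.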